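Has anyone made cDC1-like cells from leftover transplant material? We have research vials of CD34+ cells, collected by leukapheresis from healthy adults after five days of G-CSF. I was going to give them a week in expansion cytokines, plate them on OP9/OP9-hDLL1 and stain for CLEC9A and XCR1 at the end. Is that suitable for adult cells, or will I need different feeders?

Yes, that is suitable. Adult progenitors can struggle with cytokine-only expansion and OP9 stroma when they come from non-mobilized blood, and that is when direct plating with human marrow stromal cells helps. Your donors received G-CSF, so these are mobilized cells, which your protocol was designed to handle. Expand them, transfer them to OP9/OP9-hDLL1 and stain as planned. Outcomes with these cultures do vary among labs, so try a single vial first, checking the fold expansion and the number of XCR1+CLEC9A+ cells before committing the rest.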